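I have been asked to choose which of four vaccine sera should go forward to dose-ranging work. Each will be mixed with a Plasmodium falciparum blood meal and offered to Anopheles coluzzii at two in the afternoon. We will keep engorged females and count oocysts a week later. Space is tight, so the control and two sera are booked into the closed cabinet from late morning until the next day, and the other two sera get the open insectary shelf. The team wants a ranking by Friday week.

That ranking could reward the shelf. Mosquitoes kept dark from a few hours before feeding until morning become infected more often and carry more oocysts, so the lit sera could falsely appear to block. A shared feeding hour and engorged females won't rescue me, because the effect persists with similar meal sizes. The evidence comes from one laboratory, but the precaution is cheap. I will keep every cup dark for three hours beforehand, under foil while feeding, and boxed for about 18 hours afterwards, with controls in both locations. Then I can rank the sera.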